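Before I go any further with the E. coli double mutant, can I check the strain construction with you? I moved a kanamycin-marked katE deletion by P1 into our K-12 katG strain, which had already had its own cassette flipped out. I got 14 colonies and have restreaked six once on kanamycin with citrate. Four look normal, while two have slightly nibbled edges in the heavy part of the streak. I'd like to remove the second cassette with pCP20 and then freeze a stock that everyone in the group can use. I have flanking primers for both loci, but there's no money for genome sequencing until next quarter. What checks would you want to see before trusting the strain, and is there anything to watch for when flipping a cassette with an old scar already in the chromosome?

Continue with the four normal isolates, since nibbled edges suggest lingering P1.

1. Restreak twice more on citrate, and cross-streak against a sensitive strain to check for phage.
2. PCR both loci alongside the parents and wild type.
3. Introduce pCP20 at 30 °C, cure at 42 to 43 °C, and confirm kanamycin and ampicillin sensitivity.
4. Repeat both PCRs and Sanger sequence the products. FLP can recombine the new site with the old scar, but these loci are far apart, so a deletion would be lethal and an inversion would disrupt both flanking products.
5. Confirm that colonies barely bubble in 3% peroxide compared with wild type.

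Freeze two independent isolates plus their marked parents. Matching phenotypes make sequencing safe to postpone. If they plate poorly, add catalase or pyruvate to the agar.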